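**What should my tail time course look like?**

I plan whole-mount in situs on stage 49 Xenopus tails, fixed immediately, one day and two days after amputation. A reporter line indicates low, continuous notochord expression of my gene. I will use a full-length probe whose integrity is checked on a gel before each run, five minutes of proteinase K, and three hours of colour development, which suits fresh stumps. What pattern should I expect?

**Best answer.** Most people would worry about degraded probe, but your gel check covers that.

I would look instead at how the route into the specimen changes across the series. When reagents must cross a covering, the best-covered samples seem to contain the least, even under identical handling. Bacterial biochemists meet something similar when a wall-digesting enzyme, applied to intact cells, leaves contaminants in their preparations, probably because it cannot reach all of the wall.

Your reagents enter the notochord easily through a new cut, but wound epithelium covers that opening within a day. Expect clear staining at time zero and possibly little or none afterwards. You would appear to have downregulation that contradicts your reporter.

Let the healed tails determine the protocol, because success on fresh stumps does not validate it for them. For days one and two, extend proteinase K to 15 minutes, make each wash in PBS with 0.2% Tween last 10 minutes, and allow about 24 hours in BM Purple with levamisole. The evidence is qualitative and concerns all three changes together, so adopt them together. Pilot the enzyme concentration to preserve the wound epithelium, watch matched sense controls for darkening, and don't treat colour depth as transcript abundance.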